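A hasty reader takes two-colour images of peptide fibres as showing how the unlabelled building blocks mix. Yet exchanging the dyes between components can change the apparent mixing, probably because the dyes alter the interactions that drive assembly.

Likewise, a bacterial protein may appear never to enter host cells with a reporter enzyme on one end, yet enter readily with it on the other. The reporter possibly hides a signal or disrupts folding. Each result partly reflects the labelling.

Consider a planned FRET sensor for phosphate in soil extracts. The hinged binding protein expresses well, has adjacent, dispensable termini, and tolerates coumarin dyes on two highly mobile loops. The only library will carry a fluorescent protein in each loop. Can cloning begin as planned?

One labelling arrangement is being trusted to reveal a molecule's ability, although attachments can suppress that ability. The insertions, like the misplaced reporter, might disrupt folding or movement and make a sound scaffold look unresponsive. Comparing binding and closure against unlabelled protein would test this suspicion.

Swapping the colours would leave both loops burdened, so relocate the labels. Coumarin tolerance does not establish protein tolerance. Closely spaced termini can produce more hits, probably through fluorophore reorientation, though the comparison covers only the ADP-binding protein ParM. Clone terminal fusions with five donors and five acceptors, native and circularly permuted, and screen all 25 for reciprocal peak changes with phosphate.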